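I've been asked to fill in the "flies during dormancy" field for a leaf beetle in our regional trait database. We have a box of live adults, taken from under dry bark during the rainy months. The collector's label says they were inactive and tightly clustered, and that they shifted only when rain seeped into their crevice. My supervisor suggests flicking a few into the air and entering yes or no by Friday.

What would a fall tell me? Very little, because a dormant beetle can have usable wings and still ignore a toss. I could end up recording a capable flier as flightless.

The label gives me something better: these animals apparently move to stay dry. I'll stand an earthen tile in a plastic tray, away from the sides, and half cover it with water. Then I'll set about 20 randomly chosen adults on the wet top. They will have a reason to go and no path to walk.

I'm borrowing this from darkling beetles, and even there it rests on one species, so I need a pilot. I'll try tile and toss on separate dormant groups, watch whether they simply cross the water, and choose a time limit well past the last takeoff. Then I'll count fliers out of the total, noting swimmers separately.

Any flight earns a yes. If none fly, I'll check the arrangement with active adults when I can, try another escape stimulus, and enter "not observed" meanwhile.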